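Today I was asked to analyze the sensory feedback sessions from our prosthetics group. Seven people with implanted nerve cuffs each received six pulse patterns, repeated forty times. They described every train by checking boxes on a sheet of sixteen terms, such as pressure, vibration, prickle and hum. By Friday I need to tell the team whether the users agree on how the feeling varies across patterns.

One user's vibration could be another's hum. Matching term against term would hide their agreement, even after baseline subtraction, because the same shift would appear under different headings. I should measure separation between patterns within each user first.

I will turn each user's felt trials into term proportions per pattern, then calculate d(a,b) = √Σ(pₐ − pᵦ)², summing across terms. Each user supplies fifteen unique distances. My answer will be the mean Pearson correlation between users' distance lists, which tells me whether the same patterns feel relatively close, whatever anyone calls them.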